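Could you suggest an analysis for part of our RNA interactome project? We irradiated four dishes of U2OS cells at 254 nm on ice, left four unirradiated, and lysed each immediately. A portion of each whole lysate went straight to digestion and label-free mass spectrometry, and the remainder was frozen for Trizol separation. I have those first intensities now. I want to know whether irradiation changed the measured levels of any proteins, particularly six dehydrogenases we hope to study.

Intensities like these come from digesting everything in a lysate, so they track how much of each protein the sample contained. Trouble with separately handled controls begins when an interphase is collected, since crosslinked complexes raise the recovery of free protein and make it look bound. Your portions were removed before any phases formed. A standard differential abundance analysis is therefore appropriate.

1. Remove contaminants and decoy matches, take log2 intensities, and normalize the sample medians.

2. Inspect replicate agreement and missing values. Test proteins quantified in at least three dishes per group, and list those seen in only one group separately.

3. Compare the groups with a moderated t-test and apply the Benjamini–Hochberg correction.

4. Give fold changes and confidence intervals for the six dehydrogenases. Narrow intervals around no change support stable levels, whereas wide intervals leave the matter uncertain.

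You can report the outcome directly as the effect of irradiation on measured protein levels. Answering this question requires neither isotope-labeled mixtures nor an RNase gel.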